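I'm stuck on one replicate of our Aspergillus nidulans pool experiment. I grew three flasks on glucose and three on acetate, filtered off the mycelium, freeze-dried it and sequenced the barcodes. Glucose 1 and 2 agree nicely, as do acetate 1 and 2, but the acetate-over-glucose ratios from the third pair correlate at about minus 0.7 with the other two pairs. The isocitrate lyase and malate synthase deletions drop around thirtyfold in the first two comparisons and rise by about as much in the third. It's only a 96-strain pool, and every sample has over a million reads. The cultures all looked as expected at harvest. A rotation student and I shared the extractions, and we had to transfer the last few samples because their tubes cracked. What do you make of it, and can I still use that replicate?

Glucose 3 and acetate 3 were almost certainly swapped, probably when the cracked tubes were replaced. Isocitrate lyase and malate synthase mutants can't grow on acetate, so an equal and opposite change is just what reversed labels would give. Noise or cross-contamination would weaken the signal without inverting it.

You can very likely keep the replicate after these checks:

- Correlate the normalised log counts of all six samples individually. The one labelled glucose 3 should cluster with acetate 1 and 2, and vice versa, even with the two control mutants left out.
- Look for mixing during the transfer. Both mutants should be about as scarce in the supposed glucose 3 as in the other acetate samples, as your thirtyfold change already suggests.
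- Compare the tube labels and index assignments with your notes, since a sample sheet error would look identical.

If the swap is clean, correct the labels in your analysis, leave the raw files untouched, and mention the correction in your methods. The correlation will become about plus 0.7. Confirm that your main hits also hold with only the first two pairs.

If either sample looks intermediate, re-extract from leftover freeze-dried mycelium, which is also the best independent test of the swap. Failing that, drop the pair and grow one more.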